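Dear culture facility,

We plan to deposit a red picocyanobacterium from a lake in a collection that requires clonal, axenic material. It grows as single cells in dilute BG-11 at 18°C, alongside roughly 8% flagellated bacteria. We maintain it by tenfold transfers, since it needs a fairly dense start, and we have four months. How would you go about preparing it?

Dear colleagues,

The job involves parting a cell from mobile neighbours that may also be sustaining it. In such partnerships, thorough separation tends to stop growth, while a shared wet space probably allows the partners to meet again.

If your strain relies on those flagellated bacteria, liquid dilution would yield few clones, and soft pour plates could yield attractive colonies that the collection rejects as contaminated. Either would use much of your time. I am extrapolating from marine relatives, so we should treat the first round as a test.

We would supply the bacteria's chemistry from behind a barrier. We'll isolate a heterotroph from your flask and embed it alive, at 100,000 cells/mL, in 0.3% low-melting-point agarose made with your medium and cooled to 35°C. A 0.2 µm polyethersulfone membrane goes onto the set gel immediately before spotting. Your cells go on top, in 10 µL drops containing about one to five each. We'll dry these completely, since lingering liquid lets contaminants move and multiply.

Separate dense spots and pour plates will serve as controls, and if only those grow, we'll change helpers. Otherwise, after four to six weeks, we'll compare colony numbers with cells delivered, since agreement supports clonality. We'll then pick from the sparsest drops and screen by freshwater broth and SYBR microscopy, both before and after scaling up for deposit.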